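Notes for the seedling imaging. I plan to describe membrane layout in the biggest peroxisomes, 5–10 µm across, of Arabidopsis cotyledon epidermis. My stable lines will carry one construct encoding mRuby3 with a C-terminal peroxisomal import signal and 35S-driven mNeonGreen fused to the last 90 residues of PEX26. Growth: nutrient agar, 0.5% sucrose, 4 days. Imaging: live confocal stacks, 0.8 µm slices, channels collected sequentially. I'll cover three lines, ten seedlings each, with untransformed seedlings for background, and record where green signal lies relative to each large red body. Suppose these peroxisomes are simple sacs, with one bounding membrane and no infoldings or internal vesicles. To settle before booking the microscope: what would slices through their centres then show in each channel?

The import signal sends soluble mRuby3 into the lumen, while the PEX26 tail anchors mNeonGreen in the membrane. A 0.8 µm slice is thin compared with a 5–10 µm organelle, so a central slice will exclude the top and bottom caps and cut the membrane edge-on.

Could overexpressed reporter reach multivesicular endosomes and pass for internal structure? Those are roughly half a micrometre across and lie in the cytosol, so they would appear as green specks outside the red body. To seem internal, one would have to overlap the central slice, yet the cytosol above and below the middle of the organelle is roughly 2.5–5 µm away. Even if some mistargeting occurred, it would not change this view. Grazing slices may show green patches, which the stack will identify as surface.

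For simple sacs, the red channel will show an evenly filled disc without dark holes. The green channel will show one thin, continuous ring around that disc, with an interior near background and no inner rings, strands or puncta.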